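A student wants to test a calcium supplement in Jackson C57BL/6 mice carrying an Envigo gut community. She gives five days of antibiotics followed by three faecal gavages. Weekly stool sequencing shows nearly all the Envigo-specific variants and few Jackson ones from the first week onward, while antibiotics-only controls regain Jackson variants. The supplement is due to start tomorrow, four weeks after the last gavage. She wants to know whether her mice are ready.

1. Gavage is the usual route, but where does it fall short?

It needs about a week to produce a donor-like community, so earlier treatments act on an incomplete one. It can also fail altogether in one direction between colonies.

2. Does either concern apply here?

Neither does. Four weeks have passed, and her sequencing shows that the donor community established and persisted in the direction she needs.

3. What should she do?

She should collect a pretreatment stool sample and begin the supplement as planned. A faster transfer route would gain her nothing.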